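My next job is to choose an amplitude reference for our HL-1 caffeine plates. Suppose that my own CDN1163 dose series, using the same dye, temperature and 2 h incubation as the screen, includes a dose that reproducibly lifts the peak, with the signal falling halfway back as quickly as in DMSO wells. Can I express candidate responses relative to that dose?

I can. CDN1163 makes a poor amplitude standard in HL-1 cells at doses where it also prolongs the caffeine signal, and half-decay can approach a minute. At the dose I am considering, decay would already match vehicle under my exact screening conditions, which is what a clean reference requires.

I'll subtract baseline from each peak and calculate 100 × (candidate − vehicle) / (CDN1163 − vehicle), using controls from the same plate. That dose goes into the protocol as our amplitude reference.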